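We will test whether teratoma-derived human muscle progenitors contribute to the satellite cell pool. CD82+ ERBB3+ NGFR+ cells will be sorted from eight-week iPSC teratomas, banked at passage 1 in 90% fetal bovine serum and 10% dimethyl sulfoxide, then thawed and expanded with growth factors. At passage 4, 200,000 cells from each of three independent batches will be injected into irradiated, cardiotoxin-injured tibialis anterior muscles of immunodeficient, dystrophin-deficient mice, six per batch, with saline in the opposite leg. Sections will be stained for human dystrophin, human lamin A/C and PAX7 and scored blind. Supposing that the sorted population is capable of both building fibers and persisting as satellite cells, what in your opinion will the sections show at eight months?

If I imagine this ending wrongly despite clean saline legs, my first suspect is the interval between sorting and injection. The cells are frozen, thawed and grown to passage 4, and no planned control shows that they retain their original potency. Adult satellite cells lose much of their engraftment ability in culture, so I could imagine fibers forming with no reserve left. But pluripotent-derived progenitors of this kind are closer to fetal cells, which tolerate expansion better, and four passages is modest. An empty result would require near-complete loss of self-renewing cells among 200,000 in all three batches. Reduced efficiency seems much likelier than that.

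Could the cells instead engraft and then vanish by eight months? Immunodeficiency limits rejection, irradiation before injection suppresses competing host satellite cells, and injury opens up niches. Human dystrophin should also protect the fibers that contain enough of it. I see little reason for a successful graft to disappear.

My last suspect is a false identification. PAX7 staining detects mouse cells too, but human lamin A/C in the same nucleus settles their origin. A double-positive cell could still be an interstitial progenitor, which the saline leg cannot reveal. Some probably will be, although I doubt that all would remain outside the niche after eight months among regenerated fibers. Adding laminin would establish their position.

I expect the injected muscles to show patches of human dystrophin-positive fibers containing human lamin A/C-positive nuclei, plus a small minority of human nuclei that are also PAX7-positive and lie at fiber edges in the satellite position. Engraftment will vary between mice, and saline legs should lack both human markers while retaining some mouse PAX7 cells. That would support a lasting contribution to the satellite cell pool, with reinjury or serial transplantation needed to demonstrate functional self-renewal.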